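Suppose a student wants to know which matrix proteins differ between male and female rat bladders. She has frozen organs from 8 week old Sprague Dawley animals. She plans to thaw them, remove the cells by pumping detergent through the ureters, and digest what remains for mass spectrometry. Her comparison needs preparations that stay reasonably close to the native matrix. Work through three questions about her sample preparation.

1. What would most people try first, and how does it fall short?

They would let detergent inflate the intact bladder, hoping for deeper penetration. Relative to draining through a cut apex, that doubles or triples residual DNA per wet weight, lowers collagen by a third to a half, and lowers glycosaminoglycan further still. She would be comparing depleted matrices.

2. What should she do instead?

She should take off the apex, cannulate both ureters and set the pump to 3 ml/min. Six hours of 1% Triton X-100 are followed by one of deionized water, two of 1% SDS and a thorough wash. Collagen and glycosaminoglycan then stay near native values, although that doesn't guarantee every individual protein survives.

3. Could that schedule rescue an uncut bladder?

No. Moving from seven hours of Triton and one of SDS to six and two clears DAPI-visible nuclear material from an open bladder without evident matrix loss. In a filled one, nuclear material persists and glycosaminoglycan falls by half. Digestion needs no intact organ, so she should cut the apex in both sexes.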